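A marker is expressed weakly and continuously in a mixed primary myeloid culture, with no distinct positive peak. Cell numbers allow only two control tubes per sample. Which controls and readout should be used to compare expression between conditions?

Use a fluorescence-minus-one (FMO) control and a matched isotype control in the full panel, and compare background-subtracted median fluorescence intensity within each myeloid subset. Percent positive is a poor readout here because it depends on an arbitrary cut through a continuous distribution.

1. Make the FMO the first control for every sample and condition. It captures autofluorescence and spillover spread, both of which can change with activation, so a separate unstained tube adds little.
2. Use the second tube for the isotype, matched for fluorochrome and concentration. It flags changes in nonspecific binding, which the FMO cannot show, but it is too imperfect a match to prove specificity. If knockout or knockdown cells are available, they are a better specificity control. If the panel is very small, an isotype is still generally more informative than unstained cells.
3. Put the marker on a bright dye such as PE or APC and titrate it beforehand. Use Fc block and a viability dye, and keep cell number, volume and staining time constant. Compensate with beads to save cells.
4. Gate live singlets and then each subset using independent markers, since a change in culture composition can mimic a change in expression. Aim for at least a few thousand events per subset.
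5. Subtract the matching FMO median from the stained median, keeping any negative values. Avoid ratios to background, which fall when autofluorescence rises even if expression is unchanged.
6. Acquire all conditions from a donor together with fixed settings, using reference beads to track drift between days. Analyse donors or independent cultures as paired replicates, and show histogram overlays with their controls.

If this is mouse marrow grown with IL-3 for about two weeks or more, gate mast cells separately with FcεRIα, because they can bind antibodies nonspecifically despite Fc block and look dimly positive. If their isotype sits above the FMO, use the isotype as their background, and try heparin alongside Fc block in all tubes, titrated to lower that binding without dimming true positives.

Check forward scatter too, because larger cells can carry more marker at the same surface density. If the isotype shifts between conditions about as much as the marker does, treat the result as unresolved and confirm it with a second clone, or by qPCR or immunoblotting on sorted cells.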